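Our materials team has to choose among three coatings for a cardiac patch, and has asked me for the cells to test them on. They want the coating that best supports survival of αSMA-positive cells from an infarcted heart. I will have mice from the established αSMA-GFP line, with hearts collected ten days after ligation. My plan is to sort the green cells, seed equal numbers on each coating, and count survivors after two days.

The choice of coating depends on my sorted cells representing the αSMA-positive population, so I should think about when GFP fails to deliver that. It fails early after infarction. On day 4, most green cells in these hearts contain αSMA, but about four in five cells with the protein lack GFP. A sort then would hand the team only a minority of the cells they care about.

My hearts come out on day 10. In this line and this injury, reporter and protein agree closely in both directions by then. Most of what I collect will contain αSMA, and most of the αSMA-positive cells in the suspension will fall inside my gate. That holds whether the early mismatch comes from slow GFP or from vascular mural cells that do not show it. The ordinary sort is right for this job.

I will start by collecting the hearts as scheduled and digesting the ventricles to a cell suspension. Next I will add 7AAD and exclude the cells that take it up, since a survival assay needs to begin with living cells. Uninjured fibroblasts will show me the background in the GFP channel, and I will draw the positive gate above it. Then I will sort the live GFP-positive cells into culture medium.

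After counting each heart's yield, I will divide it equally among the three coatings, so that differences between mice do not favour any one material. Two days later, I will count the living cells on each surface and divide by the number seeded. That gives me three survival fractions per heart to compare.

I will keep the day 10 booking, supply the green cells as the αSMA-positive population, and recommend the coating with the best survival across hearts.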